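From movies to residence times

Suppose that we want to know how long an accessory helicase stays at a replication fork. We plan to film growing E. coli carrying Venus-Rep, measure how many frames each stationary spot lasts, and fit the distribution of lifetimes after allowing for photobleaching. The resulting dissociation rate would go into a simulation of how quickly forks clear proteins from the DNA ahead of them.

A spot's lifetime is a residence time at the fork only if the spot represents fork-bound protein. Establish this before fitting anything. In growing E. coli, unfused Venus from the rep promoter produces apparently immobile foci in about 30% of cells, although untagged cells show them in under 1%. The reason for their apparent immobility is unsettled. Venus-Rep exceeds untagged cells by about 35 percentage points, but exceeds Venus alone by only about five, comparable to replicate variation. A good-looking fit could thus describe mostly spots that need no Rep. Laboratories differ in what they find, so check your own system as follows.

First, construct the baseline strain. Remove the rep coding sequence from the fusion while retaining the same transcription and translation signals. Confirm that its brightness is close to the fusion's, since a mismatch can hide or mimic binding.

Second, wash stationary-phase fusion cells and hold them in salts to provide a non-replicating sample.

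Third, calibrate sensitivity with replisome subunits of known stoichiometry, such as HolA, DnaX and HolD at one, three and four copies. The lowest copy number that you can detect sets your limit.

Fourth, image these strains, the growing fusion and untagged cells under identical settings. Score them blind in at least three experiments, keeping stable and transient foci separate.

Fifth, compare the fraction of growing fusion cells that have stable foci with the Venus-only fraction and with the non-replicating fraction. Both gaps must be larger than replicate variation. Fork-like positions are no substitute, because chance alone puts most spots in the midcell and quarter-cell windows.

If both comparisons pass, analyze lifetimes with the Venus-only spots accounted for as background. If the fusion does not exceed Venus alone, Rep may still visit briefly or in small numbers, but these movies cannot time it. In that case, report no detectable binding at the calibrated limit and keep the fitted rate out of the simulation.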